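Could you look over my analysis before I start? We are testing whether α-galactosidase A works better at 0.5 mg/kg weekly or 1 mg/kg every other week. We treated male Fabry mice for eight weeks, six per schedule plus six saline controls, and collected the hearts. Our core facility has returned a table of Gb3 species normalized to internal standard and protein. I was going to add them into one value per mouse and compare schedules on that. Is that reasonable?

Yes, use the total. The case in which it misleads is Fabry mouse kidney, where mono- and di-hydroxylated Gb3 persist through enzyme treatment and make different regimens look alike. That tissue calls for comparing the non-hydroxylated sum and reporting the other classes beside it. You collected hearts, which lack that persistent pool, so your sum should track the response directly.

Here is how I would proceed.

1. Add the same set of species for every mouse, with one consistent rule for values below the quantification limit.
2. Log-transform the totals and calculate the difference between schedules with a Welch 95% confidence interval.
3. Back-transform to get the weekly-to-fortnightly ratio of geometric means. A value below one favors weekly dosing, and the interval shows how firmly you can say so.
4. Give the percent remaining for each schedule as 100 × treated/saline, and plot the individual animals.

Heart Gb3 can clear almost completely at doses like yours. If both groups reach the assay's lower limit, you will need less enzyme to tell the schedules apart.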